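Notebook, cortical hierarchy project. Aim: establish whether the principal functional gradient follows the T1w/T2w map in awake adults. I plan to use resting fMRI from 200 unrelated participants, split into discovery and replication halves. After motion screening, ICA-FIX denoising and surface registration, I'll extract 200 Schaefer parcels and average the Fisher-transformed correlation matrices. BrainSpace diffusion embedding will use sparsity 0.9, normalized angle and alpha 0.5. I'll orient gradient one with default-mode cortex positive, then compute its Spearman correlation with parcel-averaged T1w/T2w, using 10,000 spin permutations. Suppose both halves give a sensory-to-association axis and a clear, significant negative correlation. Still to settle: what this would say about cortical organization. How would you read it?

Both measures depend on the brains they are applied to. T1w/T2w contrast as a guide to cortical myelin, the Schaefer parcels and the usual functional gradient all presume mature human cortex, with the functional measures based on waking rest. Infants or anaesthetized subjects could break those assumptions, but your awake adults fit them.

Two smooth cortical maps can correlate by chance, which your spin permutations address. Spin tests are imperfect, but that matters most for a marginal result, and you are supposing a clear one. The embedding's sign is arbitrary, yet you fix it using default-mode cortex independently of T1w/T2w, so the negative direction is meaningful. The first two gradients can also swap order, but recovering a sensory-to-association axis in both halves settles that concern.

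Shared imaging artefacts deserve thought because splitting the sample would not remove them. T1w/T2w retains some transmit-field bias, and fMRI signal is weak in orbitofrontal and inferior temporal cortex. These could shift the coefficient, but are unlikely to create a pattern that groups separate visual, auditory and somatomotor territories against distributed association cortex. Motion screening and ICA-FIX further reduce the risk that noise defines the gradient.

I would go ahead as planned and read the result as good evidence that, in group-averaged adult cortex at this parcel scale, functional connectivity and microstructure vary along a shared sensory-to-association axis. Sensory regions have higher T1w/T2w, consistent with heavier myelination, while regions towards the default-mode end have lower values. I am fairly confident in that reading, and the risk that it is mainly an artefact seems low. It describes spatial correspondence with a myelin-sensitive measure, leaving open whether myelin shapes connectivity and how closely the maps agree in any one person.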